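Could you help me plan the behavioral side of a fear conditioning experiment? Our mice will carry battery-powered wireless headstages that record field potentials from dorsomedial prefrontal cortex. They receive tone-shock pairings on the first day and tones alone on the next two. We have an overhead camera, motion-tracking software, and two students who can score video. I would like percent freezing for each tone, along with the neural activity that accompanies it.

First find out whether freezing can be scored in mice wearing this device. Even adult males may rest a headstage on the floor or wall, holding still with the nose down or head tilted. Such a mouse could be freezing or resting. Your students face the same ambiguity as the software, so their agreement would not validate the score. Counting those bouts inflates freezing, and dropping them loses real freezing.

The evidence is anecdotal and gives no safe weight, so test your own hardware.

1. Weigh everything, including battery, connector, and cement. Use the lightest, lowest, best-centered arrangement. If you need individual freezing bouts, consider a counterbalanced tether with a commutator.

2. Before committing the cohort, film habituated, unconditioned mice with and without the device for a full session. Add a side camera, since overhead video can hide propping. Compare locomotion, immobility, and propping time. This step matters most.

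3. If propping appears or immobility rises beyond daily variation, lighten or support the load and repeat. Calibrate a motion threshold only when posture is normal. After conditioning, confirm that immobility is low at baseline and rises with tones. Report ambiguous time separately, and test your conclusions counting it both ways.

4. If ambiguity stays common, report freezing only from a separate, device-free cohort given the same protocol. Align recordings to tones and compare them with baseline, giving up bout-level alignment.

5. You can also analyze episodes of strong prefrontal 4 Hz oscillation. Apply a zero-phase 2–6 Hz filter, take the Hilbert amplitude envelope, and mark times above its median plus one median absolute deviation, both computed before the first tone. Confirm a distinct spectral peak, and check that 2–6 Hz power divided by 1–100 Hz power rises during conditioned tones. Call these episodes a neural state. The threshold is not a validated freezing detector, and using it to show prefrontal encoding of freezing would be circular.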